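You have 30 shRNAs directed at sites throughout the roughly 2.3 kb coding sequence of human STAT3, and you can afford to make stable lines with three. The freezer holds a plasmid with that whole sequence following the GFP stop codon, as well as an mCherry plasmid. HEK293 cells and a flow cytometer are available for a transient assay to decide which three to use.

**Question 1. Would the existing GFP plasmid give all 30 an equal chance?**

Not necessarily. Inserts of 1.5–3 kb can make effective hairpins appear ordinary, and more fluorescence tends to survive when the site lies far from the GFP junction. Because the penalty is uneven, it can change the order as well as the scores. Continued translation after distant cleavage and altered folding are possible causes. No candidate should be dropped on this plasmid's evidence alone.

**Question 2. What should you build and measure?**

The decisive change is to test each hairpin on a short reporter containing its own site.

1. Map the sites and cover them with native fragments of about 400–650 bp, omitting untargeted stretches.
2. Set boundaries that put sites close to GFP while preserving a few dozen bases on either side. Where possible, include one site in two adjacent fragments.
3. Insert each fragment separately, in the sense orientation, immediately after the GFP stop codon in the same backbone.
4. Co-transfect hairpin, matching reporter and mCherry. Run empty-vector and non-targeting controls for each fragment, since their brightness can differ.
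5. At 48 hours, obtain green and red indices, G and R, by multiplying the percentage of positive cells by their geometric mean fluorescence.
6. Compute knockdown as 100 × [1 − (G/G₀)/(R/R₀)], taking G₀ and R₀ from that fragment's empty-vector wells.

**Question 3. How do you settle on three?**

Look for knockdown above about 75% with R/R₀ close to one, since hairpins can shift fluorescence nonspecifically. Graph the scores against distance from the junction and compare hairpins measured on two fragments. If remote sites lag or fragments disagree, retest those sites nearer GFP. Count gaps smaller than the disagreement between fragments as ties. The size range rests on limited evidence, and fragments may fold unnaturally, so verify the finalists against endogenous STAT3 mRNA.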